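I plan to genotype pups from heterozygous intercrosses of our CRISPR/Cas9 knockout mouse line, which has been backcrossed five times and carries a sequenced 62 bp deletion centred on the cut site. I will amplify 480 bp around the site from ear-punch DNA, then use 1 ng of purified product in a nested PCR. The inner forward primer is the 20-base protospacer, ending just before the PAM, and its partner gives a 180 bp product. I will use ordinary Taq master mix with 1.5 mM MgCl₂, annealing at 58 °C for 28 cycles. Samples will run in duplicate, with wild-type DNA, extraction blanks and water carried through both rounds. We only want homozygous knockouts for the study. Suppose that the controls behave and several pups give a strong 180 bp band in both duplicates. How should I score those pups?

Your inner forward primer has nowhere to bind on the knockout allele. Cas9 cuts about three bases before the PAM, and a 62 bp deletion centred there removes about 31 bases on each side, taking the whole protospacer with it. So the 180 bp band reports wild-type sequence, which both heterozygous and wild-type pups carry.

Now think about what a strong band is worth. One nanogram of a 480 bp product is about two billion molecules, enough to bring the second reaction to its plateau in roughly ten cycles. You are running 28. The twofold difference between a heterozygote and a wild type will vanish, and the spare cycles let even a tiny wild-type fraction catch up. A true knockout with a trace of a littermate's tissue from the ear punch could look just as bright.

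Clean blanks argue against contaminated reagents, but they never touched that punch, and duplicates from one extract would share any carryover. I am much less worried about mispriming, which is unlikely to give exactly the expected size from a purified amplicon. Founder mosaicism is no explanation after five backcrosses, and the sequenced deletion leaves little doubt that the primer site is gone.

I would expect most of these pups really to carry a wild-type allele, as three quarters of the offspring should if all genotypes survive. For an individual pup, the deciding question is whether the knockout allele could itself give this band. That would be a real worry with an indel of a base or two, because most of the primer site would survive and Taq might extend from the imperfect match, though labs' results differ on how readily such alleles amplify. You would then need to test your conditions on known mutants before trusting a positive. Here all twenty bases are gone, so the discrimination does not depend on fine control of magnesium or annealing temperature.

Carryover on the punch is a routine hazard of ear genotyping, handled by cleaning it between animals, and nothing in your results points to it. Losing the difference between one copy and two costs you nothing either, since you want neither heterozygotes nor wild types.

With a strong band of the expected size in both duplicates and controls that behave, score those pups as carrying at least one wild-type allele and exclude them from the knockout group.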